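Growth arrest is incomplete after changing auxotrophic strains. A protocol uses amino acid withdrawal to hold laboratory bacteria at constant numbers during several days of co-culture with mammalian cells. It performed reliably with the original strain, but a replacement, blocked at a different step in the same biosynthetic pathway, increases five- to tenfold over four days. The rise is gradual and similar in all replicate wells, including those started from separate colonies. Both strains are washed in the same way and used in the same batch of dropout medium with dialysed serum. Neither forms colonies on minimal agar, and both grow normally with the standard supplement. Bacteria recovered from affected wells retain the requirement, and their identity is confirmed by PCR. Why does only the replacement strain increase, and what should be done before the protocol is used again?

The likeliest explanation is that the mammalian cells supply a pathway intermediate, or a related metabolite, that only the replacement can use. A mutant can be rescued by compounds entering downstream of its block, so the replacement is probably blocked earlier than the original. For example, an early arginine mutant can use ornithine, which cells can release, whereas an argH mutant cannot. Dialysing the serum does not remove metabolites made during culture, and minimal agar does not test for them.

Gradual, reproducible growth fits a limited, continuous supply. Reversion or contamination would vary between wells and should show in the recovered bacteria. Release of the amino acid itself should feed both strains, unless they differ in uptake or peptide use. The other candidates are a usable compound already in the dropout medium, or a slightly leaky block that permits two or three doublings without producing visible colonies.

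To distinguish these, follow viable counts of both strains for four days in minimal liquid medium, fresh dropout medium with dialysed serum, the same medium conditioned by the mammalian cells and filtered, and full co-culture. Include supplemented controls. Growth in conditioned but not fresh medium indicates cross-feeding. Growth in fresh but not minimal medium implicates an ingredient, while growth even in minimal medium suggests leakiness or stored reserves. Growth only in co-culture suggests that continuous supply or cell contact is needed. Then test the available intermediates between the two blocks for rescue of the replacement alone.

The simplest fix is to return to the original strain or use a clean deletion of the final biosynthetic step, which addresses both bypass and leakiness. If the replacement must stay, add that deletion to it. A responsible ingredient can sometimes be omitted, and reserves can be depleted by a few hours of starvation.

Before resuming, confirm stable counts over the full co-culture period with each cell type used, and recheck any results that assumed the replacement stayed constant.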